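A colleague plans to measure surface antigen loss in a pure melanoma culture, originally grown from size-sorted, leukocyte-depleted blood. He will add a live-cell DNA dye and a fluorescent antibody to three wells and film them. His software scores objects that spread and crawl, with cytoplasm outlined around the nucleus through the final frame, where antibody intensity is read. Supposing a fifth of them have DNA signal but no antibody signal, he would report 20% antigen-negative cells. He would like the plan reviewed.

Every scored object has cytoplasm and is moving under its own power up to the frame in which it is measured. That establishes that the DNA-positive, antibody-negative objects are whole cells.

The reading he proposes goes wrong when a DNA signal is the only evidence of a cell. In freshly size-sorted, leukocyte-depleted melanoma blood, about half the nucleated background consists of bare nuclei, which take up DNA dye and can be mistaken for marker-negative tumor cells. A bare nucleus cannot spread or crawl, however. Whether it came from the original blood or from a cell broken later, it could not enter his count. Since the culture is pure melanoma, the identity of the cells is settled as well.

His routine analysis is appropriate:

1. Stain and film the three wells under the same conditions, keeping exposure settings constant so that intensities are comparable.
2. Let the software track and outline the cells as planned. The number scored in the final frame is the denominator for each well.
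3. Measure antibody fluorescence within each outline in that frame and subtract the local background.
4. Apply the assay's usual positivity threshold to all three wells.
5. Divide the number of cells below the threshold by the number scored, and multiply by 100.
6. Give the three well percentages and their mean, along with the number of cells behind each.

The plan can go ahead with its existing stains and scoring rules. If a fifth of the tracked cells fall below the threshold, he should report that 20% of the scored melanoma cells are negative for that surface antigen.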